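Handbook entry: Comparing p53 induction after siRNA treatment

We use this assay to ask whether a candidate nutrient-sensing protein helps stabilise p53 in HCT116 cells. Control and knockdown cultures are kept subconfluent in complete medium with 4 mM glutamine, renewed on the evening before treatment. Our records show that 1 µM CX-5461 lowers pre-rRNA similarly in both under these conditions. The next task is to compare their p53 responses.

Most people would begin with the established 1 µM dose, and that is the right choice here. Carrying a dose over becomes risky when cells are short of glutamine. In that state, 1 µM can leave pre-rRNA undepleted and p53 flat although uL5 and uL18 are still produced, and a fresh titration reaching about 10 µM is needed before blaming later steps. These cultures have ample glutamine and their pre-rRNA already responds, so follow the routine procedure.

1. Renew the complete medium about 16 hours before dosing, and keep cell densities matched. This gives both groups the same nutritional history.

2. Add vehicle or 1 µM CX-5461 for 8 hours. A larger dose is unnecessary and could increase the contribution from topoisomerase II, which the drug also targets.

3. Give a spare well from each group an MDM2 inhibitor. This shows whether the cells can accumulate p53 when the nucleolar signal is bypassed.

4. Collect protein and RNA at the same time. Blot for p53, the candidate protein and a loading control, so that knockdown is confirmed in the samples being compared.

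5. Run the usual RT-qPCR for the 5′ external transcribed spacer. Divide each treated value by its own group's vehicle value, and do the same for p53, because knockdown may shift either baseline.

6. Compare the inductions. An equal pre-rRNA fall with a weaker p53 rise supports a role downstream of pre-rRNA depletion. Confirm it with a second siRNA to guard against off-target effects.

7. Add the standard checks before claiming a mechanism. Nascent RNA labelling tests transcription directly, while γH2AX, uL5/uL18 knockdown and separately titrated BMH-21 help distinguish nucleolar stress from DNA damage.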